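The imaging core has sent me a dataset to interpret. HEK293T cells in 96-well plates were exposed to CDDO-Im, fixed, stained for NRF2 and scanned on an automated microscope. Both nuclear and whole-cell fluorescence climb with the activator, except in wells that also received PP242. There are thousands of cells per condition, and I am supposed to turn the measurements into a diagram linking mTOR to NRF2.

Neither thousands of cells nor NRF2's rapid decay can establish that arrow. PP242 probably acts off-target here, since HEK293T induction can fail with it yet withstand Torin1, rapamycin and starvation. That comes from limited blotting, and labs differ, so I need my own plate.

I'll request those four conditions plus vehicle, each with and without CDDO-Im, and compare per-well NRF2 increases against vehicle's. Companion blots must show Torin1 and PP242 lowering phospho-S6K and phospho-4E-BP1 equally. Unless Torin1 also prevents the increase, mTOR stays off my diagram. If it does, I'll confirm genetically.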